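A fly that climbs badly just after a gene is silenced seems to have degenerated overnight. However, the drug-stabilised repressor meant to postpone silencing until adulthood works only partly at 25°C, so the damage can accumulate throughout development.

A chloride channel mutated to hold its slow gate open invites a similar misreading. That gate continues to close, making the channel's other, faster gate seem more reluctant to open than it is. Each error comes from treating a reduced activity as an abolished one.

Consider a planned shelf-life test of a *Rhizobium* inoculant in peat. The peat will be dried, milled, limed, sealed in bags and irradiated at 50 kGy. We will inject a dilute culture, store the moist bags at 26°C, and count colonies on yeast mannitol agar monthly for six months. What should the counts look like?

The radiation, like the repressor or mutation, may suppress without eliminating. Resident microbes would be the remainder, and storage, like the fly's development, gives their effect time to build. We would expect rhizobia to rise and then slowly decline, but regrowing residents could raise the peak or conceal the decline. Whereas the channel estimate errs low, this count would err high, exaggerating shelf life.

Doses of this order cannot be assumed to sterilize, since dried soil can still harbour viable *Deinococcus* afterwards. For peat this is a suspicion, which uninoculated bags should settle. Inject them with sterile medium, store them identically, and plate them every month, holding the plates at least a week. If a pilot shows growth, autoclave the peat and retest. Confirm colony types by strain-specific PCR, and report totals as rhizobia only once survivors are excluded.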